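A vision researcher would naturally assume that the first second of a pupil recording is just light reflex and can be discarded. Yet motion illusions can briefly constrict the pupil during that second, while equally bright photographs do not. Keep only the later trace, and recovery from the dip passes for simple dilation.

A plant biologist meets a related problem with rapamycin. Its restraint of seedling roots can wear off in a day or two, perhaps through precipitation, so length after six days understates sensitivity.

The mechanisms differ, but in both cases what comes second obscures what came first.

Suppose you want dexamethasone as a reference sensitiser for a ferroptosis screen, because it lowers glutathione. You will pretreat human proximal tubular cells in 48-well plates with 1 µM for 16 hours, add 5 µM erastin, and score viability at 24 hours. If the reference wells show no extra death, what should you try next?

The score comes long after the trigger, leaving room for an opposing response to cancel the initial one.

| Part | Pupil | Root | Tubular cells |
|---|---|---|---|
| First effect | Constriction | Slowed growth | Extra death |
| Sequel | Widening | Resumed growth | Control death overtakes |
| False verdict | Only dilates | Barely sensitive | Never sensitises |

You might therefore raise the dose or discard a working stock for nothing. What the analogies cannot tell you is that dexamethasone can sensitise at 16 hours and really protect at 24. The likely reason is that its receptor raises ferritin and limits reactive iron, eventually outweighing low glutathione. The evidence comes from a single line.

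**What to try**
- Hold doses and pretreatment constant, and sample from death onset to extensive control death, including 16 and 24 hours.
- Divide viability with steroid and erastin by viability with vehicle and erastin. Below 1 means sensitisation, and above 1 means protection.
- Follow ferritin, labile iron and glutathione through both phases.
- Use dexamethasone as a reference sensitiser only at times when the ratio is reliably below 1.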